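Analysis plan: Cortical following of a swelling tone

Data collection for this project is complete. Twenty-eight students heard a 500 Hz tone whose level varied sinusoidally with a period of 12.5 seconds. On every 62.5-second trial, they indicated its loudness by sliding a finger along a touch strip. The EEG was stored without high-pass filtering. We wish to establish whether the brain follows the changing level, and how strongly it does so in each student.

**What the design permits.** All trials involved rating. At rates this slow, that task can generate harmonic peaks while hardly altering the fundamental, so adding the peaks could yield an index mainly of the task. Our measure is therefore restricted to 0.08 Hz. Peaks at 0.16 and 0.24 Hz, however prominent, will be listed separately as possibly task-related.

**Steps.**

1. High-pass the recordings at 0.01 Hz, apply an average reference, and select Cz and its surrounding electrodes before viewing any spectra.
2. Examine the time courses for responses of about 0.5 to 2 seconds as the tone grows louder. One such event per cycle can produce a spectral peak without any sustained following.
3. Remove these events in the same way from every trial. Calling the trial s0, take its 0.5-second moving mean, s1. Pass s1 through a 2-second median filter and then a Gaussian with a full width at half maximum of 1 second, producing s2. Carry forward s0 − s1 + s2. Tune the windows to the events if necessary, staying far below 12.5 seconds.
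4. Compute the unpadded Fourier transform of each five-cycle trial, and define L(f) as the mean log power over trials.
5. Score each student as L(0.080) − [L(0.064) + L(0.096)]/2.
6. From the trial phases φ at 0.08 Hz, obtain the coherence |mean(exp(iφ))|.
7. Test whether the group's scores exceed zero and whether coherence exceeds a random-phase null.

**Interpretation.** Slow sound may leave no dependable fundamental after step 3. Unless both tests pass, our conclusion will be that no reliable response was found, and we will not analyze individual differences. This would not establish that slow sound never entrains the brain.

Even a positive result will be provisional, since the evidence that rating leaves the fundamental alone is sparse. Confirmation requires new runs with the same tone, with and without the touch strip, compared frequency by frequency. Only harmonics that survive without rating could then be included, using values from those runs.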